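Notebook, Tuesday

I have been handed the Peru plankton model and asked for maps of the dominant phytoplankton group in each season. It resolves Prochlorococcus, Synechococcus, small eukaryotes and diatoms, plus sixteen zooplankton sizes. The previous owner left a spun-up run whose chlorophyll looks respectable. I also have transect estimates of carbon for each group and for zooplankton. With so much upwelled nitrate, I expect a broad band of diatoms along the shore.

Before plotting, I need to read the grazing code. If all sixteen grazers ease off at the same prey level, my diatom band may not exist. That arrangement seems to shelter the smallest cells, which already compete best for nutrients. They can lead even at the coast, with diatoms last, and chlorophyll would not warn me. Moving the common level up or down is unlikely to help.

So I will settle size dependence first. Each grazer gets a threshold T = a·V^0.27 in mmol C/m³, with its volume V in µm³ and a = 0.012. I will total its preference-weighted prey as F and take X = max(F − T, 0). Specific ingestion becomes gmax·X/(X + k)·(1 − exp(−ΛX)), divided among the prey, with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C.

I will also run a = 0.025 and a shared threshold, changing nothing else. The scaling has thin support, so my transects must decide, through group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. The very largest diatoms may still fail to persist.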